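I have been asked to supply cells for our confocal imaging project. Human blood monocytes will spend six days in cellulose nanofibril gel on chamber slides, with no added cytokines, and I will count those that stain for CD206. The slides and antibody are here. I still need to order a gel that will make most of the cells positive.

My counts will arise from cells responding to the fibril surface, and the particular anionic group matters even at similar stiffness and substitution. I should expect roughly four-fifths positive with phosphate, half that with the usual commercial carboxylate, and a quarter with sulfate. So I will order 0.5% phosphorylated gel and barely dilute it, mixing one volume of 10× PBS into 19 of gel, then one volume of concentrated cells into 20 of that mixture. The evidence covers few donors and one phosphorylated material, so I will check my batch against unstimulated and M-CSF/IL-4 controls.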